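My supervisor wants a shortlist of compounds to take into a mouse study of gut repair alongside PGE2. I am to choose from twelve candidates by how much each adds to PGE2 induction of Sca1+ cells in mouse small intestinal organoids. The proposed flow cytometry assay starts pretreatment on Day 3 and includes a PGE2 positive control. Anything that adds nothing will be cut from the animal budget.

I will test Day 1 pretreatment before cutting any candidate. The proposed assay would eliminate melatonin, which enhances PGE2 from a Day 1 start but not a Day 3 start. The positive control would give no warning, since PGE2 works either way, and other useful compounds could be lost too.

I will run same-age vehicle, compound, 500 nM PGE2 and combination wells, with 500 µM melatonin as my benchmark. Once that benchmark shows enhancement, I will shortlist candidates whose combination raises the Sca1+ fraction beyond the summed individual effects.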